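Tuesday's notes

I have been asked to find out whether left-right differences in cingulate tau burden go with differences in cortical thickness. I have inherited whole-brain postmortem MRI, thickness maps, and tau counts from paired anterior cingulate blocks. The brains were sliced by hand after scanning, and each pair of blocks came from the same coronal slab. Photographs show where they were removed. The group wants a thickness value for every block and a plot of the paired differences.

I cannot assume that sharing a slab means sharing an MRI level. The hemispheres may have crept forward or backward relative to each other while the fissure spread. One smooth fit would compromise right at the cingulate, and I could mistake misplaced samples for asymmetry.

So I need two 3D hemisphere masks and two registrations per photograph. Using neighborhood descriptor (MIND) distance, I will run rigid, affine and in-plane fits, then free all three directions together at about 32 Gaussian-interpolated control points. That last stage matters because sideways stretching cannot repair wrong depth. A 3 mm cap could hide half the displacement, so I will allow 7 mm or more.

I will merge the maps as wT_left + (1 − w)T_right, easing w from one to zero over the midline. Blending rests on visual judgment, so I want callosal overlays, a fold-free Jacobian and independent landmarks before trusting it.

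The sections came from below each face, so I will adjust them linearly against MRI within about 2 mm of depth. Only then will I sample thickness.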